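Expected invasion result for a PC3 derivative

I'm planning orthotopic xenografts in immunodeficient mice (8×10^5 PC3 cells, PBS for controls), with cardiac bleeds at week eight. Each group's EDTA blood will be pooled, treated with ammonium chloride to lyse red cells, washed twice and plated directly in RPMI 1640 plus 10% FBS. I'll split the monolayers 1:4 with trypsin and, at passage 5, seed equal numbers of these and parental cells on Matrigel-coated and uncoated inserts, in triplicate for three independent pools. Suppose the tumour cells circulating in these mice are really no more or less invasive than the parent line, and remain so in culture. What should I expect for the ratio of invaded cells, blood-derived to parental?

Let's start with what we count, which is any stained cell that reaches the underside of the insert. The assay doesn't distinguish human from mouse, and ammonium chloride leaves us a few tumour cells among many mouse leukocytes. If host cells persisted, they could either cross the membrane themselves or dilute the PC3 cells we think we're seeding.

So we follow them through the culture. Neutrophils die within days, and unattached cells leave with medium changes. Monocytes attach, but they divide little without added growth factors and tend to stay on the plastic during routine trypsinisation. Four or five 1:4 splits then dilute any nondividing survivors roughly 250- to 1,000-fold, while PC3 cells keep refilling the flask. To pull our ratio down to 0.8, even completely noninvasive mouse cells would need to make up a fifth of the seeded population. We'd expect well under one percent from carryover.

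Could a dividing mouse population, such as stromal cells, keep pace? Those are very scarce in peripheral blood and generally grow poorly under these conditions. If there were no circulating tumour cells at all, we'd expect scattered adherent cells that never become a repeatedly splittable monolayer. The blood from our PBS mice checks this. Tumour-bearing mice may have more myeloid cells, but those face the same losses on passage.

We might also wonder about injury from EDTA and lysis. That could reduce how many cultures establish, but the cells we assay are many generations beyond it, and we've supposed that their invasiveness is unchanged.

We should therefore expect a blood-derived to parental ratio of about 1, because by passage 5 we're comparing essentially pure PC3 populations. The uncoated inserts should also give about 1, as should the comparison of invasion normalised to migration.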